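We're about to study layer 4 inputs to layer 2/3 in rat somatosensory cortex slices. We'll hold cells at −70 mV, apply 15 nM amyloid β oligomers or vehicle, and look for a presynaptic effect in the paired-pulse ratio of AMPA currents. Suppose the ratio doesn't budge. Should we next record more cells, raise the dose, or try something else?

Both of those options keep the same indirect measurement, in which the component doing the reporting is also open to the treatment. If its behaviour changes in a way that counters the effect you want, repetition just gives you a more precise cancellation.

Your reporters are AMPA receptors. At hippocampal CA3-CA1 synapses, one unreplicated suggestion is that oligomers desensitize them at rest, raising the ratio enough to disguise increased release. Even there, labs disagree over whether desensitization normally holds the ratio down. For rat cortex it is only a suspicion, but one to check before calling these terminals insensitive. Raising the dose could also change the phenomenon, since hippocampal release can go up at 10–20 nM and down at 400 nM.

Stay at 15 nM and image release with FM1-43 or pHluorin, because an unmoved ratio leaves the question open. A difference from vehicle there would indicate that the ratio had missed something.

To probe the reason, add 100 µM cyclothiazide, which blocks desensitization, after oligomers or vehicle. Include time-matched recordings without it, so you can tell its action from drift. Subtract the ratio change it causes in treated slices from the change in controls, and test that difference directly. Masking predicts a positive value. If the control ratio doesn't rise, your data don't support this explanation, whatever the imaging shows.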